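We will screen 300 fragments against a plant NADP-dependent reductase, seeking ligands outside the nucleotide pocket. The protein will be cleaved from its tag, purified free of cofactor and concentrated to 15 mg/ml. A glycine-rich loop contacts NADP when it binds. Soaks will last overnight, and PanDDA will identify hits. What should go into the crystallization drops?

The draft accepts indirect signs of presence across many samples, which lets occasional false signs accumulate. Wildlife surveys overstate occupancy in this way when stale droppings are judged fresh. Here, a loop lacking its cofactor could vary among crystals and make empty sites seem occupied.

With an NAD enzyme, such false events can overwhelm a screen despite excellent apo diffraction. For this reductase that is a suspicion, so proceed as follows.

1. Compare apo and holo loop density. If NADP orders the loop, or you cannot tell, choose holo.
2. Co-crystallize with free NADP above twenty times its Kd, without substrate.
3. Put about 40 solvent-only crystals through PanDDA, and look for recurring loop events before starting the library.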